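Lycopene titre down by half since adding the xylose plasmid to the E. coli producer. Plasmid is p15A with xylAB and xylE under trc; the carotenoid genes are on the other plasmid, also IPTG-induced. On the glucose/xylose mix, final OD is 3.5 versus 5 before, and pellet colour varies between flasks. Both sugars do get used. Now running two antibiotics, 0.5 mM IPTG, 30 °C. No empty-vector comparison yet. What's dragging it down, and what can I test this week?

My best bet is overexpression burden. At 0.5 mM IPTG, trc is close to fully induced, so the xylose genes compete with the carotenoid enzymes for expression, and excess XylE stresses the membrane where lycopene accumulates. Your 30% lower OD explains only part of the loss, so lycopene per cell is also down about 30%.

Next, and probably a consequence, is loss or mutation of the carotenoid plasmid, which the variable colour suggests. Check its origin today, because many lycopene plasmids are pACYC derivatives and also p15A. If so, incompatibility becomes the main suspect, and the xylose genes need a compatible backbone such as pSC101 or CloDF13. Third is the sugar mix itself, through acetate accumulation or the lower energy yield of xylose. The second antibiotic is probably a smaller contributor.

This week, run three fresh double transformants at 0, 0.025, 0.1 and 0.5 mM IPTG, inducing at an OD of about 0.5. Alongside them, run the original producer and an empty p15A control at 0.1 and 0.5 mM, all on the same sugar mix, plus the xylose strain on glucose alone. At 24 and 48 hours, measure OD, pH and lycopene per OD. Extract pellets in acetone at 55 °C for 15 minutes in the dark and read at 474 nm.

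If lower IPTG restores titre, use that for now, then put the xylose genes under a weak constitutive promoter so you can tune the pathways separately. If the empty vector hurts just as much, change the backbone or marker. If glucose alone rescues production, adjust the sugar ratio, and if pH falls below 6, add 100 mM MOPS and improve aeration.

Also plate cells from pale and red flasks without antibiotics, then patch 50 colonies onto each antibiotic with a little IPTG. Sensitive colonies indicate plasmid loss, while resistant white ones suggest pathway mutations. Keep precultures uninduced with glucose, and replace ampicillin with carbenicillin if you use it. If tuning fails, drop xylE or integrate the xylose cassette.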